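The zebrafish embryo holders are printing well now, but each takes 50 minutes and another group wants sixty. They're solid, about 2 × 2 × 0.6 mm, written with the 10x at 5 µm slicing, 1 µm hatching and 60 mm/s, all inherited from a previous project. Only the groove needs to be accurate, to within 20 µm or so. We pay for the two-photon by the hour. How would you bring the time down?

I'd stop printing them solid. Use shell and scaffold mode with a roughly 20 to 30 µm shell and sparse internal supports, then develop and UV cure to harden the trapped resin. Cure thoroughly and wash well, since leftover monomer can harm embryos.

Your settings may also be finer than most of the part needs. Try 2 µm hatching in the body and raise the speed to 100 mm/s if your printer allows. Those two changes cut the body's scanning time about threefold, though stage moves will reduce the overall saving. You'll probably need more power at that speed. Trim any unnecessary base thickness too.

Widen the slicing last, keeping 5 µm around the groove. Even overlapping layers can develop short, warped or separated, probably because only each voxel's core cures strongly, and extra power may not rescue them. The limit depends on resin and lens, so develop full-height blocks at 5, 7.5 and 10 µm and use the widest that stays intact and near design height.

Compare the software's time estimates, then print two or three variants, measure the grooves and try an embryo in each. Around 10 to 15 minutes per holder is a reasonable target, taking the job from 50 hours to 15 or fewer.

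If the groove has no undercuts and the other group can use silicone, moulding is cheaper still. Cast a PDMS negative from several existing holders, treat it with a release silane, and cast PDMS copies from that. UV cure and bake the originals first, because printed resin can stop PDMS setting. That could need no printer time at all.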